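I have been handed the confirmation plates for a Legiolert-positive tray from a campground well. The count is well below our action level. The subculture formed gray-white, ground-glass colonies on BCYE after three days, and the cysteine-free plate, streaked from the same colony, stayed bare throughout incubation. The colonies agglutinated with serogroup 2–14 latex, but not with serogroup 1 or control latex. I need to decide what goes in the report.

Is there any reason to hold this open? There would be if typical colonies had grown slowly and sparsely without cysteine and failed both latex reagents. Some environmental L. pneumophila do both, so I would record that pattern as presumptive and settle it by mip qPCR or MALDI-MS.

My cysteine-free plate stayed bare, however. This isolate requires cysteine, and its morphology and latex reaction agree, so neither test is rejecting it. I will follow our usual procedure and report L. pneumophila, serogroup 2–14, with the tray count.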